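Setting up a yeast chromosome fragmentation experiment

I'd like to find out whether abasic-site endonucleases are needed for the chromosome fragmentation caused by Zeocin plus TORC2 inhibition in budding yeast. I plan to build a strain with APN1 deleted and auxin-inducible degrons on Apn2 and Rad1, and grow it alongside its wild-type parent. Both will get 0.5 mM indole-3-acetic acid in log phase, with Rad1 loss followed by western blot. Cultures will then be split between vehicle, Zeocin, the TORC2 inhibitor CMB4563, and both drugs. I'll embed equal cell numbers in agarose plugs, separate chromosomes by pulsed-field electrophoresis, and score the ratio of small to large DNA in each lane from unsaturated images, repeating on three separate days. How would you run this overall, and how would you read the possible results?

I first ask what separates these strains besides incision activity. Auxin goes into both, so its side effects should largely cancel. However, losing Apn1, Apn2 and Rad1 together is eventually lethal, and prolonged depletion could alter cell-cycle distribution and background breakage. A short depletion should limit that, and the mutant's vehicle lane measures its baseline.

I also can't infer Apn2 loss from a Rad1 blot, since degrons work differently on different proteins. That matters mainly if fragmentation persists, so I'd blot both.

I'd run the experiment as planned, with TIR1 expressed, roughly one to two hours of auxin beforehand, and auxin maintained during treatment. I'd check DNA content and well retention, then compare the combination with each single drug within each strain, on the same gel. If the parent's extra fragmentation shrinks or disappears in the mutant, these enzymes contribute or are required as a group, and restoring APN1 would help separate abasic-site incision from Rad1's role. If it persists despite good depletion, they are probably dispensable, perhaps because AP lyases cut instead. If it increases beyond the mutant's own controls, their main role is probably repairing the damage.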